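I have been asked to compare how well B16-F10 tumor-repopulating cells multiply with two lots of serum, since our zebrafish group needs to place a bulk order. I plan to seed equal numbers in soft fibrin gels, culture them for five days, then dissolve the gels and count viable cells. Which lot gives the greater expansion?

B16 and a five-day endpoint make me pause. In zebrafish yolk at 31 °C, after injection at 2 days post-fertilization, these cells build up for three days and then fall away abruptly. A last-day measurement can conceal that entire rise. Labs don't all see the same course, so for a graft experiment I would check yolk against a second site with daily imaging, and use dexamethasone to prevent the late B16 loss.

But my cells stay in fibrin from seeding to counting. There is no yolk or host in this measurement, so whatever causes the loss in larvae gives me no reason to alter it. The question is how many live cells each serum yields after five days, and start and end counts answer it directly.

I'll set up replicate gels from one suspension, feed them on the same schedule and recover them identically. For each gel, fold expansion is viable cells on day 5 divided by viable cells seeded. I'll compare those ratios and order the lot with the better yield.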